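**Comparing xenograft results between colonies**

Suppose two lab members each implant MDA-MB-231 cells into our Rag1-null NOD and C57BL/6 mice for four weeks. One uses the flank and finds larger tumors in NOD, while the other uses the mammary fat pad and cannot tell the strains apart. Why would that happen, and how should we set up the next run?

This is how the line behaves: its strain difference is detectable subcutaneously and not in the fat pad. The reason has not been tested. The fat pad might supply support that restrictive hosts otherwise lack, or differences in sex or surgery between sites might be responsible.

1. Run both sites in each strain, in separate mice. The flank is no universal substitute, because host integrin α11 loss detectably reduces growth only in the fat pad.
2. Use age-matched females with identical implantation procedure and pain relief, so these factors cannot vary with site.
3. Deliver 2.5 million cells in 100 µL of Dulbecco's phosphate-buffered saline from one batch. The strain pattern is established at this dose.
4. Check placement at dissection and weigh each tumor, because calipers can misjudge fat pad masses.
5. Test the strain-by-site interaction. It shows whether the strain gap depends on site, without identifying why.
6. Record any null under its site, so nobody reads it as general. If the weight ratios between strains differ by site, continue with both.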